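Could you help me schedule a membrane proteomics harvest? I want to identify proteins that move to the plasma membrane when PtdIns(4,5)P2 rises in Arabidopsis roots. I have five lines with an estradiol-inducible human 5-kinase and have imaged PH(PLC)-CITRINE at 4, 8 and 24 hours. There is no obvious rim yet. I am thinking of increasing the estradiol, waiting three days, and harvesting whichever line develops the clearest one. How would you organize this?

Choose both the line and the harvest time from direct lipid measurements. PH(PLC) can stay cytosolic in roots that already contain greatly increased PtdIns(4,5)P2. Waiting for a rim could cost you good lines and yield a proteome dominated by damage, since root defects can begin within 12 hours.

Test all five lines and their parent, with estradiol and with solvent, using at least three replicates of three six-day-old seedlings. Give each sample 10 µCi of ³²P-orthophosphate for about 20 hours, then extract, run thin-layer plates and phosphorimage them.

Normalize PtdInsP2 and PtdInsP to total labeled phospholipid. Retain lines with parent-like baselines whose induced/mock changes in PtdInsP2 and PtdInsP2/PtdInsP consistently surpass the parent's. Start with a twofold threshold, but treat it as untested and adjust for scatter.

Repeat across doses and induction times, holding labeling time constant, and harvest at the earliest adequate rise. Membrane loss of a PH(FAPP1) reporter in a second color would support substrate consumption. Because PtdIns4P drops as well, your proteins may be responding to either lipid.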